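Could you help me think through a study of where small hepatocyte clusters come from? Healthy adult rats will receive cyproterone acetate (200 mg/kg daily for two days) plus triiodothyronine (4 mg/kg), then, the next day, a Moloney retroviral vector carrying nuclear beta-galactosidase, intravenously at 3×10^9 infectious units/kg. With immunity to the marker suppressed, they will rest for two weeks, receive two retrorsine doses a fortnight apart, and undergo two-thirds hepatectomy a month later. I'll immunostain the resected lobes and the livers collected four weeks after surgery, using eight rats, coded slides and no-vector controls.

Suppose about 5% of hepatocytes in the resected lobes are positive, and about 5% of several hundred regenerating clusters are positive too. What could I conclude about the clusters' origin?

A Moloney vector integrates only in dividing cells and passes to their descendants. Cyproterone acetate and triiodothyronine drive hepatocyte division without the injury that recruits ductular progenitors, so marking should fall overwhelmingly on hepatocytes. Clusters arising from unmarked progenitors would be negative, whereas clusters founded by hepatocytes would be positive at roughly the frequency in the resected lobes.

The main alternative is that progenitors were also transduced. To explain the result, however, these largely quiescent cells would need to be marked about as efficiently as mitogen-stimulated hepatocytes. That is unlikely, and ductular staining in the resected lobes offers a check. Late labelling is no more plausible, because the vector decays within hours to days and surgery comes about two months later.

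A mixed origin is harder to exclude. With 300 clusters, 15 positives give a rough interval of 3 to 8%, so an unmarked source supplying a quarter of the clusters could go unnoticed.

The matching frequencies would therefore support the conclusion that most, and possibly all, clusters descend from pre-existing mature hepatocytes. The 95% of clusters that are negative are expected, since 95% of hepatocytes were unmarked. The result would not exclude a minority progenitor contribution or show that every hepatocyte can found a cluster.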